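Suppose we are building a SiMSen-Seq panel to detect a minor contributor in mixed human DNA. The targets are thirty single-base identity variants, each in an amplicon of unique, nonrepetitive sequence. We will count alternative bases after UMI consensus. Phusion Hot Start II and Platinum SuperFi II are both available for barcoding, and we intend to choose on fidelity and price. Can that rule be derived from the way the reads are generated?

Start by identifying which copying error could imitate the minor contributor. Here it is a wrong base at a target position.

Barcoding copies a template and attaches a UMI. The adapter PCR expands that copy into a family, and consensus takes the family's prevailing base. A late mistake reaches few members and is usually outvoted, whereas a mistake in the founding copy is inherited throughout. To a first approximation, then:

Expected false families at a site ≈ number of families × probability of that wrong base in a founding copy.

The polymerase contributes to that probability through misincorporation, which is exactly what fidelity measures.

The argument would fail for tandem repeats, where strand slippage creates false alleles. With human tetranucleotide STRs and direct transfer into a SuperFi II adapter PCR, the SuperFi II barcoding system gives about twice the stutter of the Phusion system, so that choice calls for measured stutter. These thirty amplicons have no repeat units to lose.

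The proposed rule therefore follows. Both products perform well on consensus substitutions, so choose on fidelity and price and run the usual controls.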